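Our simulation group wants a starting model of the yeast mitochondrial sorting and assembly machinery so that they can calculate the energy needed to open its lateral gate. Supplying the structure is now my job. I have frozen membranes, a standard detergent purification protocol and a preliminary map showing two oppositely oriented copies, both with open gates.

I cannot just hand over half that map. Inverted pairing is a detergent artifact and may hold the gates open, biasing their starting model. I will purify again with 200 mM arginine, pH checked, present from solubilization through affinity elution, then omit it during size exclusion. It must go in early because I cannot count on it separating existing dimers. Blue-native PAGE of the concentrated product beside an untreated preparation will show whether single complexes are enriched. I will build the model from those, excluding any remaining pairs.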